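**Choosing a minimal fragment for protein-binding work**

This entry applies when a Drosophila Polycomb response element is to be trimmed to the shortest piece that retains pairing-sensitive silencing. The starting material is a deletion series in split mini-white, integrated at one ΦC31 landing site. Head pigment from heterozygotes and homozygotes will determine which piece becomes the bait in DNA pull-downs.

1. Include the empty reporter at the series' landing site. At some sites its homozygotes make several times to roughly ten times the pigment of its heterozygotes. Expecting twofold could make you discard an active piece.
2. Prepare replicate extracts of 30 to 50 heads per genotype, using five-day-old adults of one sex and equal head counts. Matching keeps the samples comparable.
3. Subtract background, which otherwise distorts the ratios.
4. Divide each piece's heterozygote/homozygote ratio by the empty reporter's. This allows for the reporter's own gain. A result near 1 indicates little or no pairing-sensitive silencing. Higher results support it, without proving that pairing causes the reduction.
5. Tabulate the four pigment values beside each score, because a deletion can shift the score by changing heterozygotes.
6. Choose by these scores and values, even where homozygotes are the darker flies. If the control rises tenfold, a piece that doubles still scores 5. Take forward the shortest piece that reproducibly retains the full element's extra repression in homozygotes.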